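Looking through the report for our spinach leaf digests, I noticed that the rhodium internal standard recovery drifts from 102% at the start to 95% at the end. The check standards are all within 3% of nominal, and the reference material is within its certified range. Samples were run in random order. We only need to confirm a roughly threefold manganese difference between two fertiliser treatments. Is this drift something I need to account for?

No, that drift needs no extra correction. Rhodium recovery moving from 102% to 95% is normal over a run of plant digests, usually from slight deposition on the cones or changes in sample introduction, and it's comfortably inside typical acceptance limits of about 80 to 120%.

The internal standard is there to compensate for this, and the software normally reports manganese from its ratio to rhodium, so adjusting the results yourself would correct them twice. Your check standards show that the calibration held, the reference material supports the digestion and measurement, and randomising kept the drift from favouring either treatment. Even uncorrected, a 7% change couldn't produce or hide a threefold difference.

Go ahead and compare the treatments, using independent pots or plots as replicates. Analysing log concentrations is convenient here, because the result converts back to a fold difference with a confidence interval. For the methods, one sentence giving the rhodium recovery, check standard agreement and reference material result is enough.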